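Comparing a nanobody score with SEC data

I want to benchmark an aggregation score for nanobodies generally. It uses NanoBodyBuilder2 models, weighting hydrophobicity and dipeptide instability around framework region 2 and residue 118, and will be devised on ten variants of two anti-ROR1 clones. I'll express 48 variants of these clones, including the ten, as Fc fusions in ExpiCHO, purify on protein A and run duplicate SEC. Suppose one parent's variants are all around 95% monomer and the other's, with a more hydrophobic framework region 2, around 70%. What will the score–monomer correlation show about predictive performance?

The first thing I'd consider is whether using only anti-ROR1 binders biases the test. The antigen itself matters little, since it is absent during expression and SEC, and an exposed hydrophobic patch can drive association whatever the target. What matters is ancestry, because your 48 variants are close relatives of just two sequences.

With one family near 95% monomer and the other near 70%, almost all the variance lies between the parents. Your score weights framework region 2 hydrophobicity, so it will very likely separate them and give a strong correlation. But so would any feature that distinguishes the two, including CDR3 length, charge or an irrelevant substitution. The hydrophobic patch is a plausible cause, yet it is confounded with every other parental difference. The 25-point gap dwarfs the variation within families, so this effect will dominate, leaving you with essentially one comparison between two clones.

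Reusing the ten development variants adds optimism, but dropping them won't solve the problem. The remaining 38 come from the same parents, whose difference was already available when you devised the score. They could be predicted well even by a score that ranks variants within each family at random.

So expect an impressive pooled correlation, with higher aggregation scores accompanying lower monomer, that shows the score separates these two families and says almost nothing about prediction for nanobodies generally. Report correlations within each family on the unused variants, and check whether the score improves on a model using parent identity alone. Those correlations may be uninformative if the spread is close to your SEC repeatability. For a general benchmark, freeze the score and spend most of the 48 slots on unrelated nanobodies with varied frameworks and CDRs, holding out whole lineages and keeping the same Fc format and purification.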